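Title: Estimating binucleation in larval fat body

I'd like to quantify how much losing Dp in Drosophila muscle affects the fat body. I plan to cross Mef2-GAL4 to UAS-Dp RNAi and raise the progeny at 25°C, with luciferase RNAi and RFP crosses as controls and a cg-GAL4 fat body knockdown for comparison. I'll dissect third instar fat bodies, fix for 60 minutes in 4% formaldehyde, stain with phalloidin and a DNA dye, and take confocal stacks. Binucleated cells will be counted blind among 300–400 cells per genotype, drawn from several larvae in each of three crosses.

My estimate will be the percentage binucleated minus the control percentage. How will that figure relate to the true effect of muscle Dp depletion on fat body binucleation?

Counting nuclei within phalloidin outlines works best in thin tissues with large cells and clear cortical actin. Larval fat body suits this well, since it is largely a single sheet of big polygonal cells with prominent nuclei. Polyploidy enlarges those nuclei without normally adding to their number. Lipid droplets can displace them, but confocal stacks let you distinguish two nuclei from one distorted nucleus or an overlapping neighbour. Scoring errors should therefore be small.

The genetic method relies on the driver sparing the tissue you score. Muscle and fat body both arise from mesoderm, and Mef2 is expressed broadly in early mesoderm, so some transient GAL4 activity in fat body precursors is conceivable. To mimic a signal from muscle, though, it would have to remove enough Dp protein, for long enough, to disturb those cells. Embryos have maternally supplied Dp protein that RNAi cannot remove, and hairpin knockdown fades after the driver switches off, whereas the fat body then grows and endocycles for days. Established larval Mef2-GAL4 activity is predominantly muscular, without substantial fat body expression. A brief early pulse is thus unlikely to reproduce the effect of sustained cg-GAL4 knockdown. If you see a clear increase, staining for retained Dp in fat body nuclei would be a useful confirmation, with the cg-GAL4 animals as the depleted reference.

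I would expect your control-subtracted percentage to be a fair estimate of the effect of this muscle Dp knockdown on fat body binucleation, without an important bias in either direction. Use the luciferase RNAi cross as the main baseline. With 300–400 cells per genotype and a background near zero, you can detect an increase of a few percentage points, while a zero count would still be compatible with a true frequency of roughly 1%.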